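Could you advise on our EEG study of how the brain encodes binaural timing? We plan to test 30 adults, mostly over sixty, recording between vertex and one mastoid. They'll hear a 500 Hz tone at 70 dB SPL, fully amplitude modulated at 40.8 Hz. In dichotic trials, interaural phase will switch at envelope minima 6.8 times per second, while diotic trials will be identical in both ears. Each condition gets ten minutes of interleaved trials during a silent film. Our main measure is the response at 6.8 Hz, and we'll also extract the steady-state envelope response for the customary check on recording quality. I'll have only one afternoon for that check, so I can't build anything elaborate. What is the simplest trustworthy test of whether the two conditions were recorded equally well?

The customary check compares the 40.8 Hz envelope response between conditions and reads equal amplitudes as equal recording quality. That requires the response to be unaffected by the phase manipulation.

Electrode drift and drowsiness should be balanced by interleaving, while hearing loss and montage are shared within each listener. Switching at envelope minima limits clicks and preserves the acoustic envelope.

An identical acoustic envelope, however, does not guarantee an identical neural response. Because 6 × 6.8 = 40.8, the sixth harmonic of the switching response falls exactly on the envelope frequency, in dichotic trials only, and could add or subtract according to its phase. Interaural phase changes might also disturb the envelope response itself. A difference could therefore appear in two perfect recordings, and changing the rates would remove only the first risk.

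Which frequencies does the stimulus leave alone? Two switches complete one back-and-forth cycle, so the pattern repeats at 6.8 ÷ 2 = 3.4 Hz, and steady responses could appear at any multiple of that. Bins between those multiples measure residual noise, and they come from spectra already being computed.

The simplest trustworthy test is therefore a paired comparison of noise floors. For each participant, apply the same rejection rule to both conditions and use the averages made for the main analysis, with epochs several seconds long containing whole back-and-forth cycles. Take mean power within about 1 Hz of 6.8 Hz, omitting the response bin and its immediate neighbours. That window stays clear of 3.4 and 10.2 Hz. Express the dichotic-to-diotic ratio in decibels, and call the recordings equivalent if its 90% confidence interval across participants lies within a margin fixed beforehand, such as ±1.5 dB. Use the diotic 40.8 Hz response only to confirm that each listener produced an auditory signal.

Interleaving makes matching noise floors likely. The design alone cannot say whether the envelope amplitudes will differ, or in which direction, but a difference would not by itself indicate poorer recording.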